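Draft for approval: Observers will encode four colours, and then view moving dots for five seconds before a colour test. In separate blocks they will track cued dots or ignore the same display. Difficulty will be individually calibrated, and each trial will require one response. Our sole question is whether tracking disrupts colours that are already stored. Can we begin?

Comments: One task sits inside another here, which can let people protect one at the other's expense. With these tasks, memory tends to take the loss, probably through priority for tracking, so tracking can seem falsely independent.

That misleads when an absent tracking cost is used as evidence. Your question concerns stored colours alone, and separate encoding suits it, since simultaneous cues could add competition before storage begins. Go ahead, but in tracking blocks replace the colour test with a dot test on a random share of trials, so that you know observers really track.

1. Calibrate colour memory to about 70% correct, allowing for improvement with practice.
2. Show the colours before the tracking cues, as drafted.
3. Collect roughly 250 colour responses per condition, and compare accuracy within each observer.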